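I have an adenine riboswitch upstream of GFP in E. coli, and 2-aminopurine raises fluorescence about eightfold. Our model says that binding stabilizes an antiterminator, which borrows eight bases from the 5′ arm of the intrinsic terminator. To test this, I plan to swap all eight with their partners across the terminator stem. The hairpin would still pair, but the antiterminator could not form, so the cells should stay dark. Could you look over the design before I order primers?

Order a graded series, because eight swaps could leave your cells bright. As few as four at the loop end can impair a terminator even with pairing, GC content, and U-tract preserved. That number rests on one terminator, so find your own limit.

1. Swap one pair, then two, then three and onward from the loop end of the shared segment. Repeat from its other end. Skip no steps, since perhaps only two or three swaps will work.
2. Copy each mutant and the wild type without the aptamer and the antiterminator's upstream strand.
3. Measure these copies alongside the full switches, with and without 2-aminopurine.
4. Calculate readthrough as (F − B)/(C − B), where F is the copy's fluorescence, B is cellular background, and C comes from a matched reporter lacking a terminator.
5. Keep mutants whose readthrough is near wild type, relative to replicate scatter and your eightfold range.

Your model is supported if the smallest retained mutants that lose induction stay dark in both series. A bright mutant with a leaky terminator does not count against it.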